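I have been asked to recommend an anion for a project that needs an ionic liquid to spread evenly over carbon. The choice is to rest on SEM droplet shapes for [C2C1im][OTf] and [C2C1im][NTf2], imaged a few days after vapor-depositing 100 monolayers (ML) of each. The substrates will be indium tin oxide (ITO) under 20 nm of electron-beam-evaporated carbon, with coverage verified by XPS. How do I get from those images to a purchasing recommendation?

My recommendation only holds if both liquids are sitting on carbon. For the NTf2 liquid, 100 ML is a workable start. With the triflate, ITO already shows between droplets at that dose, although nobody should read those SEM observations as a measured extent of damage. The earlier XPS would miss it, and I could credit the anion with shapes that partly reflect ITO.

No safe triflate dose has been pinned down, so I will try 50 ML of each, keeping them matched because dose changes droplet formation. Each liquid also goes on bare ITO, and one coated piece gets identical handling without liquid.

I will compare gaps at high magnification, looking for ITO texture and small droplets, and confirm doubtful spots with AFM step heights. Edges and damaged areas will be excluded. If dosed and undosed coatings both open, I will fix the coating or handling. If only a dosed coating opens, I will lower both doses and reimage. The purchase waits until I can compare the two on intact carbon.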